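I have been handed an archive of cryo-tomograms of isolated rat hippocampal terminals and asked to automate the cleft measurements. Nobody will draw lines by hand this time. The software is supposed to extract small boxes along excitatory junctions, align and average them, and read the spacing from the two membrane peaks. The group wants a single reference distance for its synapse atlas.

My boxes will hide something I need to know, which is whether the postsynaptic membrane closes into a compartment. An open patch can sit about 30% farther from the terminal than it would in an intact synapse, with a perfectly respectable density beneath it. Sealed compartments should stay near native spacing, a little over 30 nm. Averaging everything would blur the peaks and build the archive's particular mixture into the atlas.

So I will start with the full volumes and tag each junction as sealed, open or uncertain. Wherever I cannot judge closure, I will use uncertain. Each tag gets its own average within each preparation, and I will see whether open minus sealed is consistently positive. I cannot simply subtract a standard offset, since the evidence is narrow and protocols differ.

Next I need intact synapses run through the same code. If the sealed average matches them, it goes into the atlas. I must also label it as a distance between bilayer centers, about 4–5 nm larger than the surface gap.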